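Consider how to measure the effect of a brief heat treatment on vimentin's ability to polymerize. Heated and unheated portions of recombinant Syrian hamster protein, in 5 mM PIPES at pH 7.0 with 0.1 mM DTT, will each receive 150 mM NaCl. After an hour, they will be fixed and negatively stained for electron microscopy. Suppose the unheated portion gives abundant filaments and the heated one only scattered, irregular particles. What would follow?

Start by identifying what drives assembly, because that determines how a grid can be read. The reasoning runs as follows.

A micrograph records structures that form in the tube, attach to the support film and remain through staining. It is therefore a good test of assembly when the normal product of the reaction shows up well after that preparation.

Zinc-treated vimentin fails this condition. In low-salt buffer, the hamster protein associates with zinc and forms thick fibres on a slide, yet it leaves little on a grid. Scarcity there cannot be equated with poor assembly.

Here the inducer is NaCl, and neither tube contains zinc. The normal product is the regular vimentin filament, which negative staining displays well. The condition is met, and the abundant filaments in the unheated portion set the standard for successful assembly. Since the portions differ only in heating, a loss of those filaments is attributable to the treatment.

Use the planned grids, and read scattered particles in the heated portion as impaired filament formation.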